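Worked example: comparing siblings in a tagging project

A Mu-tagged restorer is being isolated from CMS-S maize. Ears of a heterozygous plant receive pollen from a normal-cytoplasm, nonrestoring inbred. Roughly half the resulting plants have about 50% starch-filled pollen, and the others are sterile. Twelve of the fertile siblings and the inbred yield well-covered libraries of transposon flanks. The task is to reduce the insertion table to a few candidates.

Retain the insertions present in all twelve fertile siblings and absent from the inbred. Resolve any doubtful call by PCR, and then check that the surviving insertions are missing from sterile siblings.

The direction of the cross justifies this simple filter. When a CMS-S restorer is passed through the male, only restored grains function. Newly arisen restorers at other loci are then strongly enriched, and an analysis must allow for fertile plants without the original insertion. Here the restorer came through the ear. Eggs function whether or not they carry it, and the inbred's pollen needs no restoration. Nothing in this cross favors a new restorer, so such a plant is unlikely to appear among twelve siblings.

An unlinked insertion heterozygous in the mother has a probability of (1/2)^12, or 1 in 4,096, of reaching all twelve. Most segregating insertions that pass will therefore be linked to the restorer. Distinguish among them by scoring pollen in additional recombinant siblings, and establish the gene's identity with independent alleles that also restore fertility.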